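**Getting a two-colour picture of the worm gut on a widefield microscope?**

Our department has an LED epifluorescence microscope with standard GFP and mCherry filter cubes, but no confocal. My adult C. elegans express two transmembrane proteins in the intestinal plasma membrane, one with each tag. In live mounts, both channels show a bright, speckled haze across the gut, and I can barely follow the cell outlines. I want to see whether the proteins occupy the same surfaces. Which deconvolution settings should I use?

Fix the worms briefly in 95°C water before trying any deconvolution. The speckled haze most likely comes from autofluorescent gut granules, in and out of focus. Software would sharpen them along with your tags, and their presence in both channels can mimic colocalization. Heat nearly eliminates that fluorescence, while membrane-anchored GFP and mCherry generally survive in place. The change is in the specimen, so it should help a widefield system too.

Here is a starting procedure:

1. Rinse day-one adults with S medium in a 1.7 ml polypropylene tube, leaving very little liquid. Use no levamisole, as it can distort nuclei during heating.
2. Add about 1 ml of water from a 95°C heat block. No fixative is needed.
3. Cool promptly, let the worms sink, and put them back in S medium. Try several durations from a few seconds to one minute, and settle on the briefest that removes the speckles.
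4. Mount on a grooved 10% agar pad cut smaller than the coverslip, and seal with beeswax.
5. That same day, mount live siblings in 3 mM levamisole, plus live and fixed untagged worms. Hold LED power, exposure and display range constant.
6. For each cube, take mean gut intensities from the untagged animals and calculate (fixed − background)/(live − background). You want a value much less than one.
7. Compare each tag's brightness and distribution, live versus fixed, in the clearest granule-free areas. A bright signal can still be a rearranged one.

Step 6 matters on your instrument because the evidence is a small set of images at 488 and 561 nm, and your cubes pass broader bands. Blue autofluorescence is untested.

Expect the flattened lumen to become a tube, so verify any apical-to-basolateral ratio in live animals. If you later use soluble, peripheral membrane, nuclear interior or mitochondrial markers, keep those worms alive, since heat dims or scrambles such reporters.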